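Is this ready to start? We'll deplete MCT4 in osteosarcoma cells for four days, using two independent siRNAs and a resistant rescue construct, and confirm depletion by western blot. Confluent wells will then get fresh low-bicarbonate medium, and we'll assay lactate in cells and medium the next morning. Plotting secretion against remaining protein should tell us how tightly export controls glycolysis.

Most reviewers would ask about off-target silencing, which your second siRNA and rescue cover. The weaker link is that a count of carriers stands in for their control over a flow. Flow also depends on the gradient, which grows when carriers are removed, and on the source, which responds to its own surroundings.

Your plot could therefore err either way. Accumulated lactate, or another isoform induced over four days, could maintain secretion despite a faint band. Alternatively, confluent cells in weak buffer may acidify, and if depleted cells acidify more, their slower glycolysis would pass for an export limit. Intracellular lactate could rise in both cases. Pancreatic lines can compensate almost fully, whereas osteosarcoma output can stay down. With the evidence divided, treat these as possibilities to test.

Before starting, replace protein on the horizontal axis with permeability measured on the assay day. Give cSNARF1-loaded cells five minutes in 30 mM lactate, wash it away fast, and convert the initial rate of pH rise to efflux using their intrinsic buffering capacity. Divide by the internal proton and lactate concentrations.

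Next, strengthen the buffer, match cell densities, and take output slopes across about 16 hours while monitoring intracellular pH. If that falls, vary medium pH on untreated cells to build a curve of flux against intracellular pH, and see how much of the loss it explains before assigning any to export.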